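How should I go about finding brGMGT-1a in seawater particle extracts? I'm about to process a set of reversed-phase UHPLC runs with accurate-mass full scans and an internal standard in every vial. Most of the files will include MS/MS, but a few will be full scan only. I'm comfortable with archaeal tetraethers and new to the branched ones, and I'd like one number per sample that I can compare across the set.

Most people would start a few minutes ahead of the unbridged lipid, since that is where isoprenoid GMGTs appear in reversed phase. For brGMGT-1a, that is too early. It elutes just behind brGDGT-1a as a double peak, with tops roughly 0.4 and 0.7 minutes later. The gap of about 20 minutes familiar from normal phase is no help either, as it sends you far too late.

Begin by marking brGDGT-1a, whose protonated ion is at m/z 1022.010. Keep the extraction tolerance around 3 ppm to be safe, because your target's second carbon-13 isotope peak sits about 9 ppm beneath that value.

Next, draw the trace for m/z 1019.994. Study the first minute after your marker, and then look along its entire length. The offsets I've quoted come from a single method, so use your own if the confirmed peaks turn up elsewhere.

Now identify what you see. The right mass is insufficient, because brGDGT-1b, with one ring, has the same formula as brGMGT-1a. Put each candidate's MS/MS spectrum beside the published ones, keep those that agree with brGMGT-1a, and drop those that agree with brGDGT-1b. In the files without MS/MS, assign a double peak just after the marker to brGMGT-1a provisionally. If you get no clear match, run an extract known to contain the compound before deciding that your samples lack it.

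Then integrate the assigned peaks, counting both humps when both pass. A workable way to get your number is to add the areas of whichever of [M+H]⁺, [M+NH₄]⁺ and [M+Na]⁺ are present, and divide the total by the internal standard's area.

True ratios to other lipids would require response factors, so use this number to compare brGMGT-1a in one sample with brGMGT-1a in the next.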